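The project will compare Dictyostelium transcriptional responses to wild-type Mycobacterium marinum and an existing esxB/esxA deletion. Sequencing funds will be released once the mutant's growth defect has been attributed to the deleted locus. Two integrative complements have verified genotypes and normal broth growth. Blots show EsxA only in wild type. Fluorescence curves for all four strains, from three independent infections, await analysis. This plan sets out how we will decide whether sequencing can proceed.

A band appears when protein from a broth culture exceeds the antibody's detection limit, whereas fluorescence rises when bacteria multiply inside amoebae. Multiplication appears to require so little EsxA that a complement can have an empty lane and still grow like wild type. Making funding depend on a band could therefore halt a sound project.

We will retain both complements and provisionally expect rescue. After confirming similar starting loads, we will divide each curve by its initial value. For each experiment, we will calculate (complement − mutant)/(wild type − mutant) at 72 hours, then report each clone's mean and variation between experiments.

Sequencing will proceed if growth reproducibly exceeds the mutant's and approaches wild type's, giving scores near one. This check is necessary because evidence for rescue without a band is sparse. If rescue fails, we will examine the envelope lipid PDIM by thin-layer chromatography before blaming expression.

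Restored growth will not establish normal secretion or vacuole damage. We will measure those directly if our interpretation of host transcripts depends on them.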